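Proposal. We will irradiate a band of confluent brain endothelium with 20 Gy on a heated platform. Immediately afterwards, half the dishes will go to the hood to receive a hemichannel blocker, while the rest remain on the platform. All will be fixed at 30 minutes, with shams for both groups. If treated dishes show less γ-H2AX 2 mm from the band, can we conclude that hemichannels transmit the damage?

Review. One group has its medium shaken during signalling, and the other doesn't. Wherever cells sustain a response through substances that pool just above them, shaking can itself act as an inhibitor, probably by dispersing the pool.

Here the trip to the hood and the pipetting both push in the direction expected of the blocker. An inactive compound could appear to work, so the conclusion would not follow.

Although the evidence is sparse, movement alone can lessen bystander damage at this distance in these cells. Add blocker or vehicle before irradiation, then leave every dish warm and unmoved until fixation, without replacing the medium. Subtract each group's shams and compare blocker with vehicle. A reduction under those conditions could be attributed to the drug.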